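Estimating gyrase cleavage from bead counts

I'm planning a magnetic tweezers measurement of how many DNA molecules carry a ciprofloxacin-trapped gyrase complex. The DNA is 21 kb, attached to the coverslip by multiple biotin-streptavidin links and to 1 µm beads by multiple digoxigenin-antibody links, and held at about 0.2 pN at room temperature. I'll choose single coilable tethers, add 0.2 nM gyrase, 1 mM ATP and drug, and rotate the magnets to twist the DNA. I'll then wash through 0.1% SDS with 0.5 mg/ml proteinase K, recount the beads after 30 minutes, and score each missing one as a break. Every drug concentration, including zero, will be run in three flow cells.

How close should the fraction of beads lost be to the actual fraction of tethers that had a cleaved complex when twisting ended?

It probably won't be close. Expect bead loss to overestimate cleavage badly, with many and possibly nearly all beads disappearing even without drug.

The wash is meant to unfold and digest gyrase so that the hidden break comes apart. However, your beads are also held on by protein. Streptavidin with biotin bound is fairly resistant, but the anti-digoxigenin antibody is vulnerable. SDS loosens its structure, and proteinase K remains very active in 0.1% SDS. Thirty minutes at 0.5 mg/ml is a substantial digestion, even at room temperature. Multiple links only delay release, because all are being attacked and digested antibodies cannot rebind. Once they fail, even 0.2 pN lifts the bead away, exactly as if the DNA had broken.

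If the true cleaved fraction is f and intact tethers detach with probability b, you will observe f + (1 − f)b. For illustration, 20% cleavage with 80% detachment gives 84% loss, against 80% background. Your zero-drug cells will expose the problem, but with a few dozen tethers each, they could not correct for a background that large.

Replace the protein links with covalent ones, such as click-coupled handles with multiple attachments at each end to keep the DNA coilable. Then confirm that tethers without gyrase survive the full wash before running the drug series. SDS alone for a shorter time may also reveal the breaks, but needs the same survival test.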